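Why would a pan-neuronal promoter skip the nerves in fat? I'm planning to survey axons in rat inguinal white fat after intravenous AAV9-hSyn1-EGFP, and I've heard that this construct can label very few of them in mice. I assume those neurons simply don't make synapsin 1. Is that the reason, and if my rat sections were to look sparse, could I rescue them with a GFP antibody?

In mouse inguinal fat, systemic AAV9-hSyn1 can miss both tyrosine hydroxylase (TH)-positive and CGRP-positive axons, and anti-GFP staining does not bring them back. AAV9-EF1α labels both classes under the same conditions, at the price of more non-neuronal background.

The reason is unsettled. Most nerves there appear to contain synapsin 1, so your explanation fits poorly. The promoter fragment may still be too restrictive in those neurons, or a given dose or batch may produce too little reporter to fill thin fibres.

Results differ between labs even in mice, and the shortfall is not established in rats, so let a small pilot decide. Inject your intended vector at your intended dose, and give another rat saline to show the autofluorescence. Co-stain the fat for GFP, TH and CGRP, then look for reporter along the fibres of each class. If both are covered, run your survey with hSyn1. If either is missed, try EF1α with the same capsid, reporter, dose and route, and adopt it if it fills the gap.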